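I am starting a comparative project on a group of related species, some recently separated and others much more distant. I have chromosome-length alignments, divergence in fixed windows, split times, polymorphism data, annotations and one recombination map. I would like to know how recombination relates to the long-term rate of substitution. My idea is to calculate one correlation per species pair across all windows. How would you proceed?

Use covariance, and give the chromosome interior its own analysis. Dropping the ends can change the direction of your answer, because their high recombination and slightly faster substitution can outweigh a negative relationship everywhere between them.

First confirm that recombination and gene positions are broadly conserved and that divergence bends upward at the ends in older pairs. Then calculate the divergence–recombination covariance with all windows and with the central half, trying several cutoffs near the bend.

Graph each series against split time. Ancestral diversity supplies an offset, while the slope estimates twice the covariance of substitution rate with recombination. Correlation distorts this because divergence spreads out over time. Bootstrap the same blocks across pairs to respect their shared history.

An increasingly negative central covariance points to slower substitution in higher-recombination windows, possibly from more efficient purifying selection, though mutation rates could also differ. Check that the change far exceeds present-day diversity–recombination covariances, and whether exons or GC content explain it. Present both series. Labs have reached differing results, so verify the pattern chromosome by chromosome.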